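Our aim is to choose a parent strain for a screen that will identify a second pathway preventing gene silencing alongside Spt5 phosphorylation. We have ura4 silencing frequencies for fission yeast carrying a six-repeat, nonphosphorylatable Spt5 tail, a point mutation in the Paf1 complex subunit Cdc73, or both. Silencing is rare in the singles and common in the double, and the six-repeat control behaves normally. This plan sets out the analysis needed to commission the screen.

We will first test whether a second pathway is indicated. Shortening the tail is a third mutation, which can create strong synergy despite a normal control. We will synthesize all eighteen repeats with the substitution, integrate them at spt5, and score all eight combinations of length, site and Cdc73 genotype in biological replicates. Matching single mutants across lengths will not suffice. If the full-length double resembles the stronger single, we will shelve the screen. If synergy persists, that strain becomes the parent, although partial defects in one pathway can also synergize.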